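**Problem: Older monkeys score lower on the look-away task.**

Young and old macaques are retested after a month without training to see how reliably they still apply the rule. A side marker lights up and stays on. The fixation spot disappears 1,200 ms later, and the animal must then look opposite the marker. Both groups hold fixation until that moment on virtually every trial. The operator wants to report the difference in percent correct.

Percent correct is the usual summary, and it can mislead when saccades start within roughly 250 ms of the cue, because it then mixes reflexive capture, lapses and response timing. Here, every scored saccade starts over a second after the marker appears, and almost nothing is lost to fixation breaks. Capture has long passed.

Go ahead and calculate correct / (correct + errors) for each animal, then compare groups with animals as the replicates. Report this as reliability of rule use. Error timing varies across laboratories, so confirm that accuracy is flat across your latencies.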